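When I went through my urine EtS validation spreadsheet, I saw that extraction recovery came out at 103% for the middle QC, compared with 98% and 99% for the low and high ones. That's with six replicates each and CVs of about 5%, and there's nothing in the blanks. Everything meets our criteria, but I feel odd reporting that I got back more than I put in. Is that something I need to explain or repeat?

No, there's nothing to explain or repeat. Report the 103% as measured.

Recovery is a ratio of two measurements, each with its own scatter, so when the true value is close to 100%, you should expect some results above it. With a CV of 5% and six replicates, the standard error of each mean is about 2%, or nearer 3% for the ratio if the comparison samples vary similarly. Your 103% is well within that noise, as is its difference from 98% and 99%. The clean blanks and lack of a concentration trend are reassuring too.

For the report, you could write: "Mean extraction recovery of EtS was 98%, 103% and 99% at the low, middle and high QC levels, respectively (n = 6 per level, CVs approximately 5%), meeting the acceptance criteria." Don't cap the figure at 100%, since that would bias the data. Reviewers see values like this routinely.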